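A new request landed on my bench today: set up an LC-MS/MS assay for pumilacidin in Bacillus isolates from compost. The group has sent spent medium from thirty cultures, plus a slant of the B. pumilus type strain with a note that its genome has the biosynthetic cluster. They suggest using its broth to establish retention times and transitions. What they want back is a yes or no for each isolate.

What would I be tuning on? That type strain can carry the cluster yet yield no detectable pumilacidin, and changing instruments does not change its biology. I need a chemically confirmed producer for setup and in every batch. I also need pellets, because pumilacidins are mostly cell-associated, whereas spent medium commonly shows bacillibactin. I will analyse surface extracts and medium separately, calling each isolate from its own retention times and fragments. Before reporting "not detected under these conditions", I want a passing control, verified identity, and negatives across media, harvest times and both fractions.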